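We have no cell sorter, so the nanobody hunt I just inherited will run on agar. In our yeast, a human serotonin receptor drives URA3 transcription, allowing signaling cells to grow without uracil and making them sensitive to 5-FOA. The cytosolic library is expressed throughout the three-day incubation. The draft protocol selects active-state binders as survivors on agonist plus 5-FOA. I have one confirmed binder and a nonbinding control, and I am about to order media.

Survival on 5-FOA selects for weak signaling, so this protocol assumes that binders inhibit. Some do. But three days of coexpression leaves ample time for a stabilizer to shepherd additional receptor to the plasma membrane, which can apparently more than repay the competition with G protein. In fluorescent reporters, that can mean double to over ten times the agonist response with a normal baseline. Such clones would die on these plates.

Before ordering in bulk, I will spot the confirmed binder and the control on both media across an agonist series including zero, adjusting stringency so that growth is not saturated. If the binder weakens signaling, the draft stands. If it strengthens signaling, I will select without uracil under conditions where the control barely grows, then discard colonies that outgrow the control without agonist. An unclear pilot means running both selections separately.

The evidence for enhancement covers just one receptor, so my own pilot has to settle this. Retransformed winners will still need an unrelated-receptor test and an agonist-affinity shift.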